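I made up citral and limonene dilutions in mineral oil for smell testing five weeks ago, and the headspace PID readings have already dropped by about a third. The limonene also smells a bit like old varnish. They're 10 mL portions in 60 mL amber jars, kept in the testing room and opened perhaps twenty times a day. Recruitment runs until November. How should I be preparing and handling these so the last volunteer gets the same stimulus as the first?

Remake both and treat the jars as disposable. The varnish smell indicates oxidized limonene, citral also oxidizes, and every opening vents odorant.

Buy enough fresh stock and oil to last through November. Refrigerate the neat odorants in small, full amber vials with PTFE-lined caps, ideally under nitrogen. Prepare dilutions weekly by weight, store them likewise, and fill clean jars each testing day, allowing an hour capped at a consistent room temperature.

Calibrate the PID with isobutylene, since a dirty lamp also lowers readings. Check jars morning and evening at first, replacing any that smell off or read over 10 percent below fresh. If they fail within a day, use one per volunteer.

Flag the sessions already run and check their scores against solution age.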